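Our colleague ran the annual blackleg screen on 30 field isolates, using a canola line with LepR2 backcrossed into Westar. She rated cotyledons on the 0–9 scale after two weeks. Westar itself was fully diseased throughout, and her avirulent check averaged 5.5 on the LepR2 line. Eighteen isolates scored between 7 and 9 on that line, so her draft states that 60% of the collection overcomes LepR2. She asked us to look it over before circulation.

Retest the eighteen isolates on LepR2 in a background that expresses it strongly, such as a Topas introgression line. A lesion score reflects the whole host, and in Westar-derived material this gene can respond so feebly that avirulent isolates reach the top of the scale. The same isolates might score only 3–5 on a strong line. Her check fell below the customary cutoff of 6, but the weakening differs among isolates, so that check cannot vouch for the others.

We recommend running the repeat as follows.

1. Obtain homozygous Topas-LepR2 carrying no other resistance gene, along with its parent. Verify the seed, since lots with the same name can differ.
2. Put every isolate on the parent too. Repeat any test in which the parent does not exceed about 8 by day 14, because poor infection can pass for resistance.
3. Calibrate the line with several known avirulent isolates and a virulent one. Expect about 2–5 and above 8, respectively, and take the LepR2 cutoff from these controls.
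4. Rate about 32 lesions on eight seedlings per combination at both 10 and 14 days, and examine their spread. Restriction followed by collapse, or a mix of resistant and susceptible lesions, suggests weak expression. Simply reading the old line earlier will not do, as avirulent isolates may already be above 6.
5. Record virulence where disease on the validated line approaches that on the parent. Record avirulence where the line clearly resists and the parent is fully diseased.

Meanwhile, the draft should replace the 60% claim with eighteen undetermined isolates. Some may well be virulent. She cannot rescue the figure by subtracting a few points, because these rough ranges rest on few isolates and the shift is uneven. Sowing both LepR2 lines together will show how much it matters in her collection.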